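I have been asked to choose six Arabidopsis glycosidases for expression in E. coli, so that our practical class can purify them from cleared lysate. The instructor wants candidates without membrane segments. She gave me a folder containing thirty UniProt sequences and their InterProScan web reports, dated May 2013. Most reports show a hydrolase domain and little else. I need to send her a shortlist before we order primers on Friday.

I will run all thirty original sequences through TMHMM and SignalP directly before choosing anything. These are exact UniProt entries, and the website at that date could return their domains while silently skipping helix predictions. Licensing was the reported reason, probably because stored matches excluded those tools. If I trust the blank spaces, I could pick an anchored enzyme that ends up in the students' pellets.

Simply resubmitting with every box ticked would not prove that the predictors ran. To get the answer through InterProScan, I would need the predictors available and lookup switched off, or a scratch copy with one conservative substitution outside the ends, hydrophobic regions and active site. I would log that edit and design primers only from the original.

The omission is thinly documented, but I can test today's service by comparing a known UniProt membrane protein with a singly edited copy.

I will also check the termini against transcripts and distinguish signal peptides from anchors. Only complete proteins with a fresh negative anchor prediction will make the shortlist.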